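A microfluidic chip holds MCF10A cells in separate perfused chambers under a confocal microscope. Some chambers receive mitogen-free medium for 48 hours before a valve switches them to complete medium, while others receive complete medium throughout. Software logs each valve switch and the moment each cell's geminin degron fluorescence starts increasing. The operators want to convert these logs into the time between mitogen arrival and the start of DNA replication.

Let mitogens arrive at time r. When APC/C-Cdh1 switches off, the reporter accumulates, and the software logs onset at t0. Synthesis becomes detectable at a separate time, t0 + d. The desired interval is therefore T = t0 + d − r.

Subtracting the two logged times assumes d = 0. That roughly holds in cycling cells, but in the first cycle after starvation d is about an hour, so the subtraction runs an hour short. Delivering medium through a chip does not remove that starvation history.

To find d, note that a cell fixed at time f has spent u = f − t0 past onset, and typically shows EdU only if u exceeds d. Cells reach onset at different times, so one fixation samples many values of u. Perfuse EdU for 10–15 minutes while many are entering S phase, then fix immediately. Group cells by u in 20–30 minute bins, ideally exceeding 50 cells each. The point where median EdU rises and stays above reporter-low G1 background estimates the population's d.

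Evidence for the hour is limited, so repeat this for both chamber types, expecting nearly zero under continuous feeding.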